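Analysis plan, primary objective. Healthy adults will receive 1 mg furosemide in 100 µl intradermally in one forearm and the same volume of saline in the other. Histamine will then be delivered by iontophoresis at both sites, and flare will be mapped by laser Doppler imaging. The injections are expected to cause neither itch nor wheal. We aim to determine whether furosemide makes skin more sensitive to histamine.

We will first image both injections without histamine, because skin can flare without itch or wheal. Saline should produce about 3 cm², and furosemide roughly twice that. Comparing only the histamine sites could mistake this extra 3–4 cm² for sensitisation.

For each participant, we will calculate (furosemide with histamine − saline with histamine) − (furosemide alone − saline alone) at matched times. We will interpret this cautiously, since overlapping flares need not add linearly. Findings differ between laboratories, so the analyst must check the expected sizes against our injection-only scans.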